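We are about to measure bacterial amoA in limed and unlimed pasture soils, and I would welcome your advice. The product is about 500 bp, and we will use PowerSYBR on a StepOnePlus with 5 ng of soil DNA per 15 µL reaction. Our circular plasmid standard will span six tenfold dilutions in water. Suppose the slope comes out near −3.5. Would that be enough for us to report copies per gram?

No, because in this assay the plasmid wells amplify less efficiently than the soil wells, owing to their low total DNA. A slope like yours can conceal a difference of about 25 percentage points in per-well efficiency. It compounds across cycles and inflates the soil counts.

The main change to make is adding carrier DNA, which brings the standards' efficiency up and barely affects the soil wells. Use pUC19, provided your primers do not match it, and keep it from exceeding 0.1 ng/µL, above which efficiencies become artificially greater than 100%.

Export the curves without baseline subtraction and fit them in LinRegPCR to judge agreement. Expect the two groups to be close. The overestimate will shrink, though soils can still read roughly threefold high against a circular standard. Cutting the plasmid to linearize it is an untested remedy for that remainder, but the first to try.

For your pasture plates, put 0.75 ng of pUC19 per reaction into the shared master mix, giving 0.05 ng/µL final in every well, blanks included.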